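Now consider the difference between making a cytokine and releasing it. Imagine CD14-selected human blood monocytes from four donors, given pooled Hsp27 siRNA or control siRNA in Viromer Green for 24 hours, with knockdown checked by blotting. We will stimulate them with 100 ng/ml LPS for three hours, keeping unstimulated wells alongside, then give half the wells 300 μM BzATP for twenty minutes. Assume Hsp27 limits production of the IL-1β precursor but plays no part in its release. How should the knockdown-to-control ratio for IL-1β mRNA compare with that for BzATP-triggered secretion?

The mRNA measurement reflects transcript accumulated during priming, whereas secreted IL-1β reflects the precursor available multiplied by the fraction processed and released. A protein with no role in release can therefore still change secretion by changing supply.

One concern is that monocytes sense siRNA or its carrier and make IL-1β before LPS arrives. Both arms receive the same transfection, so a shared background would mainly pull the ratios toward one, although sequence-specific sensing could favour one arm. To matter, either would have to rival the response to 100 ng/ml LPS, which is a very strong stimulus. That is unlikely, and the unstimulated wells would reveal it.

A second concern is that an IL-1β immunoassay may detect precursor leaking from damaged cells, and that human monocytes release some mature cytokine with LPS alone. After only three hours of priming, both contributions should be modest beside the burst triggered by twenty minutes of BzATP. The wells without BzATP measure the LPS-only release, and both contributions would also tend to scale with precursor supply.

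The two knockdown-to-control ratios should therefore both exceed one and be roughly equal, taking Hsp27 to act on transcript abundance and the released fraction to stay constant. If knockdown doubles the mRNA, it should roughly double BzATP-triggered secretion, calculated within each donor after subtracting the LPS-only wells. An additional effect on translation would raise the secretion ratio further, which a precursor blot would reveal. Increased secretion alone would not be evidence that Hsp27 controls release.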